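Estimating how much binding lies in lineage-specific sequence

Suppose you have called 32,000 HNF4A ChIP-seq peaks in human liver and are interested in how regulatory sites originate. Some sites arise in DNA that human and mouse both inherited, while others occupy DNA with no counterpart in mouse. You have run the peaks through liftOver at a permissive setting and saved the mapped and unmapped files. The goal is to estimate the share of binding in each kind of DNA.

The unmapped file overstates the second share, because every alignment pipeline misses regions that another finds, however permissive the threshold. Query all peaks against an independently built multispecies alignment, such as Ensembl EPO, on matching assemblies. Count a peak as alignable if liftOver places it at minMatch 0.1 or EPO pairs at least one of its bases with a mouse base. Only peaks failing both are non-alignable. This group may shrink by about half, but evidence for that size is thin, so count the rescued peaks in your own data.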